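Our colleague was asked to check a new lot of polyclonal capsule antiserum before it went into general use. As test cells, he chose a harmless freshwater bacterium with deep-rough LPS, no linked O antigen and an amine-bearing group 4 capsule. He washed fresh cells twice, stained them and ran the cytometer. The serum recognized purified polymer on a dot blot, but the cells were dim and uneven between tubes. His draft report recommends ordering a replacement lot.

This test cannot yet condemn the serum, because the target may have left the cells. Capsule without an LPS anchor probably sheds during handling, which can make a good antibody look poor.

He should repeat the test with cells fixed before any washing. After one gentle spin, he should suspend them at 2 × 10^7 cells/mL in PBS with 0.5% formalin, free of Tris, glycine and BSA, and mix overnight at room temperature. He can then wash, titrate the serum from 1:500 to 1:10,000, add secondary and subtract the secondary-only mean. Treating his already stained tubes will recover nothing.

Avoiding aldehyde to protect an amine-bearing antigen is understandable. However, those amines probably provide the cross-links that retain it, and polyclonal binding can withstand the treatment.

The benefit is established for only one polymer, so he should run unfixed portions alongside, with polymer-negative cells and preimmune serum under both conditions. Strong, repeatable, specific staining after fixation would clear the lot. A further drop would call for shorter fixation.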